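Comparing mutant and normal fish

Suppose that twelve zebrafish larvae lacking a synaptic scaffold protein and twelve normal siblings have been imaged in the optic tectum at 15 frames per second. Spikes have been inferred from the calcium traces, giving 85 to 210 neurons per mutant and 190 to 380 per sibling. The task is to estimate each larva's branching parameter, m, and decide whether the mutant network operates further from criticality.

Most people would apply multistep regression to every neuron, trusting its tolerance of subsampling. However, summing a fixed subset's spikes into slow frames can bias m downward, severely below roughly 100 neurons, making the mutants look falsely less critical. That threshold rests on one model, so refit random subsets of several sizes and plot each larva's m against count. Blind to genotype, choose one count where the curves level off, provisionally at least 125. Exclude and report larvae below it, then compare the others using m averaged over repeated draws at that count.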